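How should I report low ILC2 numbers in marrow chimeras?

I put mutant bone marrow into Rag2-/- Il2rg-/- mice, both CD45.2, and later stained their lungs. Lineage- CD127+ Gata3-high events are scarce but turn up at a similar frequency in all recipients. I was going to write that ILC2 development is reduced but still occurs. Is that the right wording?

Not yet, because a complete block could look identical. This strain can keep a small, consistent population of immature lung cells that passes your gate, and CD45.2 cannot tell you whose cells you have. Reports are sparse and not everyone finds them, so stain untransplanted colony mates, conditioned like your recipients.

Those leftover cells lack ST2 and CD25. Require both, checking that the gate is practically empty without a transplant and fills after wild-type marrow. Claim development only for counts clearly above background. Marker-negative cells remain inconclusive until you establish their origin.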